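A flat signal from a reporter of the messenger cAMP can persuade a hurried pharmacologist that a receptor is idle. Yet some receptors constantly drive one pathway that raises cAMP and another that lowers it. The reporter gives only the balance, and each activity emerges when the other is disabled.

Worm researchers meet a related difficulty when they follow a fluorescent neuropeptide into the scavenger cells that collect it. Stimulated neurons can fade while the scavengers get no brighter, probably in part because other neurons supply them continuously. In both assays, a total says little about its contributors.

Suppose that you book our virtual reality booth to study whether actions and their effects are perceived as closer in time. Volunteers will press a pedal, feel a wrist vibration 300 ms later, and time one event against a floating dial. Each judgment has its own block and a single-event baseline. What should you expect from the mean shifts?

Your means also merge contributions that may differ, so a large change in a few can come out as a slight change overall. Ordinary trials correspond to the steadily secreting neurons. Trials on which someone times the wrong event correspond to the stimulated ones, and each is displaced by about 300 ms.

Unlike the receptor's pathways, these errors do not cancel, since each points toward the other event. At a rate of 5%, expect the pedal to seem 15 ms later and the vibration 15 ms earlier, even with perception unchanged. This happens in conventional clock tasks, despite separate blocks. In our booth it is a suspicion to test.

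Means alone cannot tell such mistakes from perceptual binding, so export every trial, including reports near the other event. Use each volunteer's baselines to fix two distributions, then fit a mixture in which some fraction of reports comes from the wrong one. Compare its AIC, a fit score that penalises extra parameters, with those of a no-change model and of causal-inference models, which draw events together when they seem linked. Report how many volunteers favour each.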